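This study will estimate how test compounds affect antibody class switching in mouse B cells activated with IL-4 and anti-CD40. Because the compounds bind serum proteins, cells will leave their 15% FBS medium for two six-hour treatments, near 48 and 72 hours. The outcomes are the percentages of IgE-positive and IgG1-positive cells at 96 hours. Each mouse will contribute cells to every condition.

The customary analysis would accept the assay if vehicle wells showed normal IgG1, then compare compound with vehicle. That check misses a selective loss of IgE, which relies on serum glucocorticoids far more than IgG1 does. We will therefore replace that activity during both treatments with corticosterone, which adds no binding protein.

Calibration will compare continuous serum (C), serum-free treatment alone (U), and serum-free treatment with steroid (S), using identical washes and solvent. Doses will bracket 100 ng/mL, an effective but unoptimized level. Before fixation and intracellular staining, cells will receive 0.1% trypsin for one minute and a cold serum quench to remove captured IgE.

For each mouse, IgE recovery will be (S − U)/(C − U). We will select the dose giving a value nearest one and regard higher values as overshoot.

The primary analysis will compare compound with vehicle at that dose, paired by mouse, for both isotypes. A secondary comparison without steroid will examine whether an inhibitory compound blocks the steroid's contribution. Conclusions will be confined to cultured mouse cells.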